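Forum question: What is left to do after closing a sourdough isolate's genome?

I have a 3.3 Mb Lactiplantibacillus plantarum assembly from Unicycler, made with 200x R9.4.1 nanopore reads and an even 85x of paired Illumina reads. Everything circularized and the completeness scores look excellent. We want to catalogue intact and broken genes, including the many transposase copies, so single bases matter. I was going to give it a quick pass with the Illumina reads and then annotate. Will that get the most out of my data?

Best answer: Probably not. Put it through medaka first and NextPolish second. That can make the difference between a few dozen remaining errors and about half a dozen.

The likely reason concerns exactly those transposases. A short read fitting several copies cannot reliably tell you which one needs correcting, whereas a nanopore read reaches into unique flanking sequence. Medaka uses that information. It also introduces errors by the thousand, but these are mainly homopolymer indels, which Illumina reads remove well.

Here is the whole procedure.

1. Save your Unicycler assembly. You can run four Racon rounds at this point, though the gain is tiny. Avoid Racon after medaka.
2. Give medaka the assembly and nanopore reads for a single round, choosing the model for your basecaller. Your quality scores may fall. That is no reason to revert, but do not annotate this version.
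3. Feed the result to NextPolish with your short reads. One round is often enough, although I would use four. Four rounds of POLCA are a good alternative. Pilon and ntEdit may not undo enough of the damage, and there is no need to add Polypolish after NextPolish.
4. Polish the saved original with NextPolish alone, so you have two finished candidates.
5. Examine both read sets wherever the candidates differ, particularly in repeats and homopolymers.

If you can get a HiFi reference, score the candidates directly. Mask positions with depth below 40, mapping quality below 40, or a second allele at least 40% as abundant as the first. Align with MUMmer, count substitutions and indels separately, and multiply each count by assembly length divided by aligned length. Treat a gap of a few errors as a tie.

Do make the comparison, because the size of the benefit is uncertain in your species. Anyone with thin or patchy Illumina coverage could lose it entirely.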